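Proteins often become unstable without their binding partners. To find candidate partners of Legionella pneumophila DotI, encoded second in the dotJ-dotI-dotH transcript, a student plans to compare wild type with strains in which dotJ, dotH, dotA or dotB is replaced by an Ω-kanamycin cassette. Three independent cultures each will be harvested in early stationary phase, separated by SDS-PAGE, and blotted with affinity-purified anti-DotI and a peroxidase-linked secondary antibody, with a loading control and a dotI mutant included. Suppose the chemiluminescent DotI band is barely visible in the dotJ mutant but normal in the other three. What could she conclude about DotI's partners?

Inferring partnership from protein loss works when removing one gene leaves synthesis of the other protein intact, as with separately transcribed genes or in-frame deletions. Do these strains meet that condition? An Ω cassette carries transcription terminators and translation stops at both ends, and dotJ lies just upstream of dotI on the same transcript. Replacing dotJ should therefore cut off most dotI transcription, easily enough to leave a barely visible band whether or not the proteins interact. Only a separate promoter beyond the cassette would avoid this, and I have no reason to assume one.

The other mutants don't reassure me, because dotH is downstream of dotI, while dotA and dotB lie outside this transcript. Polarity alone predicts exactly this pattern, and the antibody and loading controls cannot distinguish reduced synthesis from degradation.

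So I don't think she can identify DotJ as a partner from this blot, although it may be one. She can conclude that DotH, DotA and DotB are individually unnecessary for normal DotI levels, which doesn't exclude binding. I would make an in-frame dotJ deletion preserving dotI's ribosome-binding site. If dotI mRNA stays normal while the protein falls, and dotJ supplied in trans restores it, DotJ becomes a good candidate.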